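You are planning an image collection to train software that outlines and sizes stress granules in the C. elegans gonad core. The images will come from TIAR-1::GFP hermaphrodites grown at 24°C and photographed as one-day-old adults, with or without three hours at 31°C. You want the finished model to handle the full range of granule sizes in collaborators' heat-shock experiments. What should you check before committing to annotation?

A model trained on this collection could pass your validation yet mishandle large granules, having barely encountered any. After growth at 24°C, over nine-tenths of heated animals lack large core granules. Small granules and oocyte granules can still appear, making the images look deceptively usable.

Rear the worms at 20°C from hatching, which yields large core granules in the great majority, and photograph them directly after the shock. Inspect cores separately from oocytes. Begin annotating only once most heated cores show large granules.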